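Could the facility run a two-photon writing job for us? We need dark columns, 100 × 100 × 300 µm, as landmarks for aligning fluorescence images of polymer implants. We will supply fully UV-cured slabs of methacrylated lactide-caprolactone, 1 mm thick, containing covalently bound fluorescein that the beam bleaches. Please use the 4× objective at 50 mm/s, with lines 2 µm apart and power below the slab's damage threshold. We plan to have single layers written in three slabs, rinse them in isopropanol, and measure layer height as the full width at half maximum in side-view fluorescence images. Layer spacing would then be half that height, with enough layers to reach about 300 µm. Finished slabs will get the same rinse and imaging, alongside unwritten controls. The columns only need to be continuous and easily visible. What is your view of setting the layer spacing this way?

A 4× objective has a low numerical aperture, so I expect each pass to bleach a fairly tall layer, probably tens of micrometres or more. Its height will depend on power, speed and the overlap between neighbouring lines, which makes it hard to calculate. Measuring a whole layer written at the final settings captures all of those effects together.

My first concern with a calibration like this would be that the test layer changes before it is measured. In liquid resin, a weakly cured layer can shrink or wash away during development. Your slabs are already fully cured, though, and the fluorescein is covalently bound, so the dark pattern should neither dissolve nor fill in by diffusion. Isopropanol may swell the polymer somewhat, but the test and finished slabs get the same rinse, and modest swelling would barely affect the overlap.

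I also wonder whether imaging blur could exaggerate the height and lead us to leave gaps. In a side view, that height lies in the image plane, where resolution should be much finer than the layer. Stepping by half the measured width also leaves a generous margin, since smooth bleaching profiles merge well at that spacing. The overlap will bleach some regions repeatedly, but that only makes a landmark darker, and with power below the damage threshold I see little risk in it. The unwritten controls will show whether the slabs have dark features of their own.

Refraction matters a little more. With an air objective, the focus moves roughly one and a half times as far inside the polymer as the stage does. Even uncorrected, that would put the layers about three quarters of a width apart, which should still look continuous, but the columns would be taller than you intended.

I am confident that your spacing rule suits landmarks that only need to be continuous and visible, and I would go ahead with it. We should simply enter the spacing and the 300 µm height as distances within the polymer when we set up the job.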